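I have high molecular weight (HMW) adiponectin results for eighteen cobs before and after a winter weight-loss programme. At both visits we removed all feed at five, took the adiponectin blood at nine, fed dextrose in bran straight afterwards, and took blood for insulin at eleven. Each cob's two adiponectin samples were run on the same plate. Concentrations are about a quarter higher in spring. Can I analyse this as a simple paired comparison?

Yes, you can. A glucose meal pushes HMW adiponectin up within two hours, even with total adiponectin stable, so trouble arises when a post-test sample stands in for a resting one. Your adiponectin blood was drawn before the dextrose on both occasions, after four hours without feed, so the test cannot have caused this increase. Subtract each cob's first value from its spring value, run a Wilcoxon signed-rank test, and give the median change with a confidence interval. Report it as the change in resting HMW adiponectin over the programme.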